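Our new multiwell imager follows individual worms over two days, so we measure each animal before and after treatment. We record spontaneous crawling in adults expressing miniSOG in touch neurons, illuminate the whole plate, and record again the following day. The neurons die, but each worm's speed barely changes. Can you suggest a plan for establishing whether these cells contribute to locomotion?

Your priority is to learn whether the worms were normal in the first recording. Touch-neuron miniSOG can compromise crawling in darkness, and pairing cannot reveal a defect present at both time points. Results conflict across labs, and the defect's cause and usual size are unknown, so assess it in your animals.

1. Load hermaphrodites into agar wells with food, because males and worms off food show little of the lethargy. Guard against stage vibration, stray light, and temperature drift. Try a 30-minute rest followed by a 15-minute recording.

2. Include carriers and noncarriers matched for age and background. Illuminate half of each and shield the rest, recording everyone on both days. Add mec-4 loss-of-function animals to prove that the imager resolves slowing.

3. Make the decisive comparison first: subtract noncarrier speed from carrier speed before any illumination. Use crawling for this, since slow worms can still respond to most touches.

4. Compute each worm's change between days. The light effect is the mean change in illuminated noncarriers minus that in shielded noncarriers. The added ablation effect is the same difference among carriers, minus the light effect. Report confidence intervals allowing for plate and experimental day.

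5. If carriers began slow, an unchanged speed settles nothing. Their slowness doesn't implicate the neurons either, because the insertion site or background might explain it. Move to another line or reduce expression. If both carrier groups match noncarriers throughout while the mutants lag, your negative result is meaningful.

6. Cross-check with reversible silencing. Express ACR1 in the touch neurons, supply retinal, and compare crawling under green light at about 520 nm with red light at 630 nm. Run controls without retinal and without ACR1, and verify this strain's starting speed as well.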